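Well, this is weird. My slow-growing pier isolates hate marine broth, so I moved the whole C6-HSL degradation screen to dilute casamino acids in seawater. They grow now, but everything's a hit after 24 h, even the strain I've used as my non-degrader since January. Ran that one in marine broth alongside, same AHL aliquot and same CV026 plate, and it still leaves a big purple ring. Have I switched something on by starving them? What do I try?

I'd suspect the medium first. Casamino acids in seawater can abolish the CV026 response without any cells. Alkaline ring opening or reporter interference could be responsible, so buffering alone may not help.

1. Incubate AHL in sterile new medium and in PBS for 24 hours. Purple only from PBS means the medium alone is enough. Measure your spent cultures' pH too, since growth on amino acids releases ammonia.
2. Keep growing in casamino acids, but pellet, wash and resuspend in PBS with 10 micromolar C6-HSL overnight. Check that the final pH is below 7.5. If your non-degrader and no-cell control give purple, rescreen that way, though you may miss secreted enzymes or salt-dependent isolates.
3. If your non-degrader stays white, add fresh AHL to its supernatant and plate immediately to check for reporter inhibition. If that gives purple, compare live and boiled washed cells in buffer. Loss only with live cells would support your starvation idea.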